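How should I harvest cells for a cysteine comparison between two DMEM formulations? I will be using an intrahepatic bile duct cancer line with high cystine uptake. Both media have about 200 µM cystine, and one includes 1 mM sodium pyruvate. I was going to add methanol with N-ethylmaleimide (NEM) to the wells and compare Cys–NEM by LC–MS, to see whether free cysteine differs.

Match the pyruvate first if you can, and keep the NEM. In cells like yours, pyruvate binds cysteine as 2MTDC, and NEM extraction depletes that adduct. Cys–NEM reports chemically available cysteine and could conceal a lower free pool. The pattern is clearest at 800 µM cystine and less certain at your 200 µM, so check its size.

If the formulations must stay as they are, harvest duplicate wells. For Cys–NEM, add 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. For 2MTDC and triose phosphates, add 500 µL of plain 80% methanol per well. Don't quantify cysteine in that second extract.

Also put a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents. This calibrates the 2MTDC lost with NEM, which you then express as a fraction of Cys–NEM.

The irreversible conjugates 1DC and 3GC survive either solvent, but are only supporting evidence, and only if triose phosphates and export into the medium are stable.

If the fraction is small, carry on with your usual assay for available cysteine. If it is sizeable and differs between media, report 2MTDC next to Cys–NEM.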